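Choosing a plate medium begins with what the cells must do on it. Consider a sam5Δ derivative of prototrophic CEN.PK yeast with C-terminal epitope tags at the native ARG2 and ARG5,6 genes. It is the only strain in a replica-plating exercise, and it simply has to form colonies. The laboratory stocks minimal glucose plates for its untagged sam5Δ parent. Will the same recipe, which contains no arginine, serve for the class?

Use the existing recipe without adding arginine. The two tags deserve a moment's thought, because with SAM5 intact they can together make yeast dependent on arginine even though each is tolerated alone. This strain, however, lacks SAM5, the gene for the mitochondrial S-adenosylmethionine transporter. In that mutant, cells tagged on Arg2 and Arg5,6 grow without the supplement.

The combination that makes sam5Δ cells require arginine is tagged Arg7 with tagged Arg5,6, and Arg7 is unmodified here. The exercise involves no other genotype and draws no conclusion about the rate of arginine synthesis, so colony formation is all that matters.

Preparation is therefore routine. Revive the strain from its frozen stock, pick a single colony and suspend it in sterile water. Spread a dilution that gives well-separated colonies, and incubate at 30 °C until they are large enough to transfer with sterile velvet. Pour both the master plates and the replicas from the usual minimal medium.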